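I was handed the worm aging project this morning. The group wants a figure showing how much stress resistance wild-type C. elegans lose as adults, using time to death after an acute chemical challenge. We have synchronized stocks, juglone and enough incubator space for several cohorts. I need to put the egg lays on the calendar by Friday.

Which age counts as my young reference? Day 1 is tempting, but on juglone those adults can die sooner than day 12 animals, with resistance cresting around day 3. Endpoints alone would hide the decline. I'll stagger egg lays to test days 1, 3, 5, 8 and 12 at once, then calculate losses from whichever does best. Findings vary between labs, so I'll try a small run first. I'll also add heat and paraquat, treating a juglone-only reversal as assay-specific. I mustn't simply blame uptake, since that's untested and early gains could be real protection.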